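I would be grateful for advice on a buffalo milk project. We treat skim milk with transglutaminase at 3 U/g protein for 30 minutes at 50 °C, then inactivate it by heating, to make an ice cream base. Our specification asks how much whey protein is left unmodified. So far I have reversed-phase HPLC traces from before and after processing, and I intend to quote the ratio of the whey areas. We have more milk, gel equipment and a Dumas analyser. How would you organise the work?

A quick area ratio could overstate survival, and it would also mix up heat and enzyme effects. After cross-linking, whey peaks can increase while their monomers decrease, probably because linked products co-elute. The interfering species have not been identified, and the true loss depends on the process, so test your own milk as follows.

1. Prepare portions at 0, 1, 2 and 3 U/g protein with the same incubation and inactivation. Keep an unheated portion to reveal the effect of heat.

2. Calculate each whey peak's area relative to the heated, enzyme-free portion. A ratio exceeding one beyond repeatability exposes interference. A ratio around one remains ambiguous, since added signal can replace lost signal. Changing to another HPLC method will not necessarily cure this.

3. Give most of your effort to non-reducing SDS-PAGE. Load all portions equally on a 4–20% gradient gel with milk protein standards. Linked products migrate more slowly than their monomers, so dose-dependent fading of the α-lactalbumin or β-lactoglobulin band indicates modification regardless of the traces. Use calibrated densitometry if you need a percentage. A surviving band does not establish native folding. Avoid substituting size-exclusion chromatography, where casein monomers overlap whey proteins.

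4. Obtain a bulk figure by adjusting to pH 4.6, which precipitates casein and denatured whey protein. Filter at 0.45 µm and measure filtrate nitrogen by Dumas. Protein equals (filtrate nitrogen − non-protein nitrogen) × 6.38, corrected for dilution. Retention equals the treated concentration divided by that of the heated control.

5. Put those filtrates on a gel too. Nitrogen cannot tell proteins apart and will include any cross-linked material that stays soluble in acid.

Declare no meaningful loss only if the gel and nitrogen results support it precisely enough for your specification. Until then, give the peak areas and say that preservation has not been confirmed.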